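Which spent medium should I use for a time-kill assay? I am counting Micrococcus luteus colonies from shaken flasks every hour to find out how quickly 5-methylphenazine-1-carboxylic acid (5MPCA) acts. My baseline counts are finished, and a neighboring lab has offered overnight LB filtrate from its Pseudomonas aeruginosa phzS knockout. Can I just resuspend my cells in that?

That knockout may supply almost no 5MPCA, so steady counts would prove little. Make filtrate from E. coli K-12 expressing phzA-G, phzM and a late-frameshifted phzS (nucleotide 998). Grow it overnight at 30 °C with plasmid selection, if Micrococcus tolerates the carryover. Add 5 mM dithiothreitol at the last moment to strengthen activity, and start undiluted. Include identically treated empty-vector filtrate and a dithiothreitol-only flask. Labs disagree about how well these sources work, so check both for 5MPCA by LC-MS before counting anything.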